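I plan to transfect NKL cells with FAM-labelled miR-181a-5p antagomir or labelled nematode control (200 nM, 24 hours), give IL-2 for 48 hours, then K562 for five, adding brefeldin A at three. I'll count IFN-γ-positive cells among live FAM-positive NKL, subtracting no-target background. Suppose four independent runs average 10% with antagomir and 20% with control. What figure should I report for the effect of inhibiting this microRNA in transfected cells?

The first thing I'd consider is what delivery does apart from inhibiting the microRNA. Transfection, a modified oligonucleotide and its fluorescein could stress or stimulate NKL cells, and those taking up most may be unusually responsive. Your control shares the label, dose, handling and gate, though, so these effects apply to both arms. With matched backbone chemistry, an artefact would need a sequence-dependent difference large enough to halve the response. That is unlikely if viability and FAM distributions are similar.

The label is also an imperfect marker of delivery. Over roughly three days, division dilutes it, and permeabilisation can wash some out, while oligonucleotide trapped in endosomes can register without inhibiting anything. Losing signal mainly shrinks your gate in both arms. Including uninhibited cells would dilute the effect rather than create it, so your figure describes the inhibition achieved, which may be incomplete.

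Adding brefeldin A at three hours lets early IFN-γ escape, but leaves two hours of accumulation while NK cells are still producing it. It could lower both percentages, but a spurious twofold difference would require a large shift in timing, which there is no particular reason to expect.

Report about a 50% relative reduction in the frequency of K562-responsive IFN-γ-positive cells among live FAM-positive NKL, from 20% with control to 10% with antagomir, or 10 percentage points, with an interval from the four paired runs. Don't correct for transfection efficiency, since you have already gated on uptake.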